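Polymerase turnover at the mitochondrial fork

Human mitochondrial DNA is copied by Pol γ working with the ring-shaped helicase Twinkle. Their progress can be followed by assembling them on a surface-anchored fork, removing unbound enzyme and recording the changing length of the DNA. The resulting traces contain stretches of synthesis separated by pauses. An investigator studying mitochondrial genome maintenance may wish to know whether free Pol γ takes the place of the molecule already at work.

The customary test adds catalytically dead polymerase and looks for shorter runs. However, a protein that has lost catalysis keeps its binding surfaces. It may stabilize a helicase while leaving the resident polymerase in place, so that runs become longer. Evidence for this effect is limited and comes from another replisome, so it must be checked for Twinkle.

The decisive control is active polymerase at the same concentration. Prepare chambers with active enzyme, with dead enzyme that also lacks exonuclease activity, and with neither. Measure pause-free stretches separately from total distance. A deficit with dead relative to active enzyme suggests exchange. A shared increase over the empty control suggests a structural effect, which gains support if dead Pol γ also prolongs unwinding by Twinkle alone.

Next, establish when replacement happens. Sample a bulk reaction containing saturating dead enzyme at successive times. Normal elongation followed by arrest near the unchallenged single-molecule total distance shows that the mutant competes, but probably only after the resident dissociates. Rapid release of Pol γ from helicase-free DNA cannot settle this question.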